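A microbiologist would naturally expect the biggest dose to be the surest test of an antibiotic. Yet I read that an oily peptide can clear bacteria around an agar well at low loading and leave no zone at high loading. The reason is unknown. What carries over is that a blank from plenty of sticky material says little about smaller amounts.

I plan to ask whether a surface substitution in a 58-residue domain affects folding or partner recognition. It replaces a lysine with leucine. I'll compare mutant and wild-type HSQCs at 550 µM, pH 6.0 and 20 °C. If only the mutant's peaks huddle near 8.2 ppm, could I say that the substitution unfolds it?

The mutant tube would be my blank well. Leucine could make the surface stickier, and here I do know how signal would disappear: aggregates tumble slowly, leaving only mobile residues and any unfolded molecules visible. I might blame the fold for a change in association.

I couldn't claim unfolding yet, because an aggregated but folded mutant can look like a random coil. I'll rerun both proteins near 20 µM with far more scans, stepping CHAPS up to about 10 mM, and count dispersed peaks. Their return would argue that the fold survives. As the detergent may hamper recognition, I'll also add each unlabelled variant to ¹⁵N-labelled partner without it, looking for fading as well as movement, alongside a nonbinding control domain.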